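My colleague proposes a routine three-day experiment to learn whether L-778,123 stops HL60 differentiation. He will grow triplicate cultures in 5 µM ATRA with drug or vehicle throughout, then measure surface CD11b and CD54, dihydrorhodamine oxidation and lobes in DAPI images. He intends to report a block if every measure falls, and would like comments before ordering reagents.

The decision rule needs changing. Every measure he lists falls under continuous L-778,123 in this system, yet the granulocytic transcriptional program is strongly induced. Replicates will only make the misleading agreement look more convincing.

His order should include primers for ITGAM, ITGB2 and JAML. Day 3 RT-qPCR on his two conditions, plus untreated and drug-only cultures, will reveal the induction that his panel misses.

He also needs two pulsed cultures. One receives 5 µM ATRA with drug, and the other receives ATRA alone. Both are washed at 24 hours, returned to plain growth medium and assayed on Day 3. After this brief drug exposure, cells acquire surface markers and a functional burst. Their nuclei still lack lobes, so the DAPI images belong in a separate analysis.

He should avoid describing the continuously treated cells as mature, since a reversible arrest after transcription remains possible. I recommend going ahead once the transcript measurements and washout are in the protocol and the verdict is tied to them.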